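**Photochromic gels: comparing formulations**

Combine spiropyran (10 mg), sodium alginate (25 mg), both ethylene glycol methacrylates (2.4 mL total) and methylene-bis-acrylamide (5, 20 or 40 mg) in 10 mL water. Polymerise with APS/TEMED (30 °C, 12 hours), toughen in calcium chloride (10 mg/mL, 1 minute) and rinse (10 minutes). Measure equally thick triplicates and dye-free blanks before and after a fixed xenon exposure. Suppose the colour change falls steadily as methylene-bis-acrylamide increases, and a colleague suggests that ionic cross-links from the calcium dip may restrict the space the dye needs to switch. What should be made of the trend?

Your colleague is right that calcium cross-links alginate, and it may also interact with the dye's open form. However, every gel has the same alginate content and dip. To create the trend, calcium's effect would have to grow substantially with bis-acrylamide. Alginate is only about 0.2% of the mixture, against roughly 20% methacrylates, and a tighter network would, if anything, admit less calcium in one minute.

The rinse could remove unbound dye, but ten minutes mainly affects the outer layer, and looser gels should lose most, which works against your trend. Persulfate could oxidise some dye and TEMED could shift its protonation, but both are common to all formulations, and so little bis-acrylamide should barely alter that chemistry.

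I would accept that increasing bis-acrylamide reduces the colour response to this exposure, with calcium as a shared background condition. A tighter covalent network restricting switching is a reasonable explanation, although lower swelling could also change how much dye starts in the coloured form. Your blank-corrected pre-exposure readings will help distinguish those. Choose 5 mg for the largest response if it is strong enough to handle. Undipped gels are needed only if you want to measure calcium's own contribution.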